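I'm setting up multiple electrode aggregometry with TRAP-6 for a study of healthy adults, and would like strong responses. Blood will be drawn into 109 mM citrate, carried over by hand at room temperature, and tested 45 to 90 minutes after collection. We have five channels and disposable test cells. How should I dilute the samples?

People often fear that pneumatic transport will disturb platelets, but yours travel by hand.

You are picking one recipe for a fixed schedule, and a recipe that usually wins can lose when conditions lie outside its working range. For citrated blood, that happens just after the draw. At five minutes, the TRAP response with calcium is about 30% depressed, for unknown reasons, while plain saline gives its full response and appears better.

That trap requires very fresh blood. Your earliest test is at 45 minutes, and all fall inside the 30–120 minute window in which calcium is the right choice.

Use the usual 154 mM NaCl with 3 mM CaCl₂. Combine 300 µL, warmed, with 300 µL of blood, and incubate for three minutes at 37 °C. Add 20 µL of 1 mM TRAP-6, and record the area under the curve for six minutes.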